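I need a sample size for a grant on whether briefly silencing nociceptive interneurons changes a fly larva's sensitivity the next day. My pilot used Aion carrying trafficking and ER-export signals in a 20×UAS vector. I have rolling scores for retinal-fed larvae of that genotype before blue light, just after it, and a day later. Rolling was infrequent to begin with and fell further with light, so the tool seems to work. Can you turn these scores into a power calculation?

Hold off on using those rates. Your question assumes that the circuit works normally except during the silenced interval. Trafficking-enhanced Aion needs less expression than its parent, and 20×UAS can depress nociception before illumination. A further drop with light does not exclude this, so you could be sizing a study of chronically impaired animals.

First compare unilluminated, dark-reared, retinal-fed larvae with parental and no-retinal controls. If your larvae roll less, rule out light leaks and remake the line in 5×UAS, keeping the landing site and leaving out Syn21. The defect's cause is unknown and its size in your cells needs measuring.

Accept a line once it matches controls beforehand, responds clearly less throughout your interval, and recovers after an immediate 595 nm reset. Test the last two in separate animals.

Then repeat the pilot. Let p₀ be next-day rolling probability after sham treatment, and p₁ the probability representing the smallest change you care about. For 80% power at two-sided 5% significance, use about 7.85 × [p₀(1−p₀) + p₁(1−p₁)]/(p₀−p₁)² larvae per group, adding more for clustering by vial.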